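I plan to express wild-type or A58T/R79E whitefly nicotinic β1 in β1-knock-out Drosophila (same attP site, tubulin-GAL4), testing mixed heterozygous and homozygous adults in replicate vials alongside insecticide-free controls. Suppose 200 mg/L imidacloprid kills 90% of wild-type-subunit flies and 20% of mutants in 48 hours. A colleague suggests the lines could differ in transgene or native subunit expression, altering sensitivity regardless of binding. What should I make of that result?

Inserting both constructs at one attP site under one GAL4 driver gives them the same regulatory sequences and chromosomal surroundings, and two codon changes should barely affect transcription. The shared knockout removes native β1 from both lines, and the other subunit genes come from the same background.

Your colleague's explanation therefore needs a large, consistent expression difference between lines built to be alike. Transgene copy number will vary among your mixed adults, but with the lines bred and sampled the same way, that adds scatter to both groups. It is very unlikely to turn 90% mortality into 20%. There is also a direct explanation available. R79 corresponds to the loop D arginine whose positive charge favours interaction with imidacloprid's nitro group, and glutamate reverses that charge.

With consistent vials and healthy untreated controls, conclude that A58T/R79E confers substantial imidacloprid resistance in these flies. Weaker binding is the likely mechanism, although mortality does not measure it directly. Report the result for the two substitutions together, and run a concentration series if you want a resistance ratio.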